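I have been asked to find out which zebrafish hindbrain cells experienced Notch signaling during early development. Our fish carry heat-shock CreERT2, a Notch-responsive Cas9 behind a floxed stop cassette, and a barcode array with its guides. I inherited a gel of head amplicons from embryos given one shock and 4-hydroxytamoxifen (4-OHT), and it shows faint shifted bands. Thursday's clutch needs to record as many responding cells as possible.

A shock supplies CreERT2 only briefly, so it probably unlocks Cas9 in few cells. Although excision is permanent, I should expect only about a fifth of barcodes edited, and little more from three widely spaced shocks. Reaching roughly four fifths takes many mild pulses with the drug always present.

I will give 35 minutes at 37°C at 8 hours post-fertilization (hpf), then 10 µM 4-OHT overnight at 28.5°C. At 24 hpf, each carrier gets its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium. The thermocycler, lid heat off, will run 16 cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, with fresh drug after cycle four. Around 48 hpf, the embryos get four more hours of drug in dishes before washing.

Deletions will grow, so I must keep short amplicons and report what fails to map. I expect no extra deaths, but the evidence is thin. Before scaling up, I will sequence single-shock and drug-free cycled siblings too, and follow survival through day six.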